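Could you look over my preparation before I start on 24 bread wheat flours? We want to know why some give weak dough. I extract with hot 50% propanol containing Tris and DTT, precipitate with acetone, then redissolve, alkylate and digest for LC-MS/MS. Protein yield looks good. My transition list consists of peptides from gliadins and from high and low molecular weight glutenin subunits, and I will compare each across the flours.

Your extraction suits this question, so go ahead.

It would need reconsidering if you were measuring amylase/trypsin inhibitors (ATIs). These minor, salt-soluble proteins tend to give lower totals after propanol and acetone than after mild ammonium bicarbonate extraction, even when bulk yield is excellent. The shortfall mainly affects 0.19, 0.53 and WASI, with no offsetting gain in CM types. Laboratories differ on this, so compare both extractions if you ever add ATIs.

Your list contains only gluten proteins, which this solvent is designed to dissolve. Aqueous propanol takes up gliadins, while heat and DTT release glutenin subunits from their disulfide-linked polymers.

1. Extract equal flour masses in triplicate, keeping time, temperature and precipitation conditions constant.
2. Redissolve each pellet fully before digestion.
3. Check which proteins each peptide represents, because gluten sequences overlap extensively.
4. Randomise the injections and run a pooled digest regularly to follow drift.
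5. Compare each target across flours, and relate it to dough strength while accounting for flour protein content.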